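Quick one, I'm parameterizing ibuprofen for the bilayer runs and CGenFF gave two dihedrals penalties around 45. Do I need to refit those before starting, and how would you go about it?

Not necessarily, but check them before production. CGenFF's guidance is that penalties from 10 to 50 call for basic validation, and those above 50 for more extensive optimization. The score measures how poor the analogy was, so the parameters may still be fine. See which bonds they involve. If they govern rotation of the carboxyl group or its attachment to the ring, they affect how the polar group is exposed in the membrane and deserve a day's work. A methyl rotation can be left alone.

Run a relaxed QM scan of each torsion in 10 or 15 degree steps at MP2/6-31G(d), the usual CGenFF level, using 6-31+G(d) for the anion. Repeat the scan with your CGenFF parameters and overlay the curves. If the minima are in the same places, their relative energies agree within about 0.5 kcal/mol, and the accessible barriers agree within about 1 kcal/mol, keep the parameters and put the comparison in your supporting information.

If they disagree, refit only those terms with ffTK in VMD or with FFParam. Start with the existing multiplicities, keep phases at 0 or 180 degrees, and favor points within about 8 kcal/mol of the minimum. Fit dihedrals sharing a central bond together. Check the charge penalties first, since changing charges afterward means redoing the torsions. Then run 20 to 50 ns in water to confirm that the rotamers look sensible. If QM is inconvenient, look for published CHARMM-compatible ibuprofen parameters with validation scans, and avoid mixing in GAFF terms.

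Protonation will probably matter more than either dihedral. With a pKa around 4.5, ibuprofen is mostly anionic in water at pH 7, but the neutral form is favored deeper in the bilayer, so you will likely want both, each checked separately. For the neutral acid, start with the carboxyl proton syn, since it rarely flips on its own. Its octanol/water log P, experimentally about 4, makes a useful further check if partitioning is your main result.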